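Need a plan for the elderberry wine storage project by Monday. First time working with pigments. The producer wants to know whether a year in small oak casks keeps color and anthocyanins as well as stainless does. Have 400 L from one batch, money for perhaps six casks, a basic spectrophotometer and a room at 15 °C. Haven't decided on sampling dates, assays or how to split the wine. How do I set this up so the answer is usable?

I'd compare six 30 L casks with three 50 L stainless kegs, leaving 70 L for topping and losses. Each vessel is one replicate, so avoid using a single steel tank. Buy matching casks in the size the producer would really use, since small ones admit more oxygen per liter. If that is 50 L, use four casks and three 30 L kegs.

Confirm fermentation has finished, then rack, mix and sulfite the whole batch. Swell and leak test the casks, fill everything the same day and intermingle the vessels in the room. Top casks every two weeks, recording volumes, and keep the kegs and reserve full or under argon.

Take 50 mL from each vessel at filling and at 1, 3, 6, 9 and 12 months. Centrifuge or filter, then measure these in duplicate:

- Measure anthocyanins by the pH differential method (AOAC 2005.02), reading at 520 and 700 nm in pH 1.0 and 4.5 buffers. Try a 1:50 dilution first.
- Record color density (A420 + A520 + A620) and hue (A420/A520) in a 1 mm cuvette, diluting with buffer at wine pH if needed.
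- Measure polymeric color by bisulfite bleaching, because anthocyanins can fall while color survives in more stable forms.
- Check pH and free SO2, since both shift color. Hold all vessels near 25 mg/L free SO2, checking monthly by aeration oxidation or through a wine lab.

Before starting, agree on what "as well" means, such as retention within 10 percentage points of stainless. At twelve months, calculate each vessel's percentage retained and see whether the 95% confidence interval for the difference excludes a loss that large. Finish with a blind tasting and color comparison.

Practice the assays this week until duplicates agree within 5%, because you only get one chance at the baseline.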